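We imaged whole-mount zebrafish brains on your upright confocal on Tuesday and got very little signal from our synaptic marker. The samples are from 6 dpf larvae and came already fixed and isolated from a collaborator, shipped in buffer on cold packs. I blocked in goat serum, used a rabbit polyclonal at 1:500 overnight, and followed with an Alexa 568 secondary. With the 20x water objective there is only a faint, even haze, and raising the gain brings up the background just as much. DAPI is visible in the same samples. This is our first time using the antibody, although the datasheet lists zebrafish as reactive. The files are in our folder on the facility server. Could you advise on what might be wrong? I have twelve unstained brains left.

My best bet is poor antibody access, particularly as you don't mention detergent. DAPI enters much more easily than antibodies, so it doesn't rule this out. I would check these in order:

1. Permeabilization may be insufficient. Use 0.5 to 1% Triton X-100 throughout, with primary for three days and secondary for two at 4°C, and several hour-long washes after each.
2. Fixation may have masked or damaged the epitope. Ask your collaborator which fixative they used and for how long. For PFA, try 150 mM Tris-HCl, pH 9, at 70°C for 15 minutes. Brains can also be isolated in bulk using trichloroacetic acid (TCA) and collagenase, and TCA preserves some antigens poorly. If yours were, skip retrieval, as there are no cross-links to reverse, and request a few PFA-fixed, hand-dissected brains to compare.
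3. The antibody may not suit whole mounts. Check whether its zebrafish validation was only by western blot or predicted homology.

First, confirm that the secondary is anti-rabbit and view a known red sample using 561 nm excitation and roughly 580 to 630 nm detection.

Then use six brains with the longer protocol: two at 1:200, two at 1:200 after retrieval (if PFA-fixed), one without primary, and one with a proven rabbit antibody. Adding mouse anti-SV2 with a far-red secondary gives a useful reference. Look for bright tectal neuropil against darker cell bodies, as 20x may not resolve puncta.

A bright rim suggests limited penetration. If only the positive controls work, try cryosections or another antibody. If those fail too, request brains fixed for just two hours in fresh 4% PFA.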